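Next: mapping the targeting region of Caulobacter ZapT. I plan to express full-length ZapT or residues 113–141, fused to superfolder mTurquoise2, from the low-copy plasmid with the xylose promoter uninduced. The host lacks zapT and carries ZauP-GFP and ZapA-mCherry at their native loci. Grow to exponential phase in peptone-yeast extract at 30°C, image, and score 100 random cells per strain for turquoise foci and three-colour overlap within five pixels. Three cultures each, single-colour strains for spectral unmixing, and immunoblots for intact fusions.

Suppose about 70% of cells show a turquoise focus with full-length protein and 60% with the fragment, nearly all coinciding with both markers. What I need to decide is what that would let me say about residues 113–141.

Because the host lacks zapT, the fragment cannot reach the division site by pairing with native ZapT. The immunoblots and spectral unmixing also address cleaved fusions and GFP signal leaking into the turquoise channel.

The remaining concern is that the turquoise tag might cluster or bind ZauP-GFP by itself. GFP-family proteins can dimerise, but even nonmonomeric versions do so weakly, with dissociation constants of roughly 100 µM. Uninduced expression from a low-copy plasmid probably gives around micromolar concentrations or less, and mTurquoise2 derivatives are largely monomeric. Local crowding of ZauP-GFP is unlikely to close that gap enough to produce distinct foci in 60% of cells. A tag-only strain would confirm this cheaply, but tag-driven recruitment is an unlikely explanation.

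Five pixels is roughly 0.3–0.6 µm with typical optics, so some chance overlap is possible in such small cells. Randomly placed foci would nevertheless often miss the markers, whereas nearly all of these coincide with both.

The result would support saying that residues 113–141 are sufficient to target a fused protein to the ZapA- and ZauP-marked division site without the rest of ZapT. The fragment forms foci nearly as often as the full-length protein, although 60% versus 70% establishes neither equal affinity nor a meaningful defect. It would not show that these residues are necessary, bind either marker directly, or restore terminus tethering. Necessity would require testing ZapT lacking residues 113–141.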